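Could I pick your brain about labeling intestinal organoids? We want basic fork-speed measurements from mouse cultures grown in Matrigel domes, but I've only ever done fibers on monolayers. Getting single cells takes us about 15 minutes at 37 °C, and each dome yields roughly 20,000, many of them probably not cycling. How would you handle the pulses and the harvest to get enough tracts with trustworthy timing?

I'd pulse the organoids intact in their domes and dissociate afterward, since dissociating first stresses the cells you're trying to measure. Use small domes of 10 to 20 µL, two or three days after splitting, when the cycling fraction is high and there's little dead material in the lumen.

Start with 25 to 50 µM CldU for 20 minutes, give three quick warm washes, then add 250 µM IdU for 20 minutes. Use prewarmed, equilibrated complete medium and handle only a few wells at once. Matrigel retains some CldU, so the excess of IdU matters.

The main timing risk is that forks keep incorporating leftover IdU during your 15-minute digestion. End the pulse by flooding and breaking up the domes with ice-cold PBS, then remove the Matrigel with cold washes or 20 to 30 minutes in recovery solution on ice. Include about 1 mM thymidine in the washes and dissociation enzyme to compete out residual label. Removing the gel should also shorten the digestion, and a few doublets are fine.

Pool three or four domes per condition, using BSA-coated tubes and tips to limit losses. Resuspend at about 1,000 to 2,000 cells per µL and spread 2 µL per slide as usual. Make four to six slides, aiming for 150 to 200 dual-labeled tracts in each of three independent cultures. If tracts are sparse, make more slides, as denser suspensions tangle, and skip any dilution with unlabeled cells.

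In the pilot, compare IdU pulses of 20 and 40 minutes. Lengths should roughly double, and the IdU to CldU ratio should be near one with equal pulses. Much less than doubling suggests labeling during harvest, in which case try spreading small fragments broken up mechanically on ice. Much more suggests slow penetration, which you can fix by releasing intact organoids, letting them recover in warm medium and pulsing in suspension.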